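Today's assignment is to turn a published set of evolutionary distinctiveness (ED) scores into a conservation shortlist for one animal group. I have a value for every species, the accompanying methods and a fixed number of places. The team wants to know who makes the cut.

I can't simply sort these if some were imputed. Tree-derived values may withstand incomplete sampling, but genus or family means overshoot by around 40%, sharing relatives' ED undershoots similarly, and hybrids can miss despite good averages.

I'll tag imputed entries, add missing species to dated trees within their genera or families, and rank median recalculated ED. Published experience is mixed, so I'll compare old with new by method. If I can't recalculate, no imputed score gains or costs a species its place without independent evidence, such as divergence age.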